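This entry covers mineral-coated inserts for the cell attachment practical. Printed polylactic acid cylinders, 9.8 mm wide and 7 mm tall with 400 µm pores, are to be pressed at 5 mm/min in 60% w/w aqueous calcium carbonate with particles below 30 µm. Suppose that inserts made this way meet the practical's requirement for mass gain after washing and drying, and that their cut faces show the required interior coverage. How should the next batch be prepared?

An insert's mass gain comes from particles that enter during pressing, become fixed during heating and remain after washing. Strokes of 1–5 mm/min leave a sparser coating than fast ones despite reaching the set force, which is why 100–200 mm/min is the normal choice for a new process. Here, however, the washed inserts already meet both the mass and the coverage requirements. There is no deficit for a faster stroke to make up.

1. Weigh each dry insert, because the coating is measured by difference.
2. Compress a spare from the new print batch and confirm that the established peak force is below yield. A load beyond yield would deform the lattice.
3. Place an insert in the usual mould, which should let some water out, and add 1 mL of slurry. Keeping the mould and recipe constant keeps batches comparable.
4. Press at 5 mm/min to the established force, since this setting delivers what the practical needs. The slurry only has to lose part of its water.
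5. Unmould the insert with the packed powder still around it. The powder supports the polymer while it is hot.
6. Heat just above the melting peak, at 155 °C for this polymer, for 45 minutes. Use a timer, because an hour narrows the pores to less than 300 µm.
7. Cool, sonicate in water for 30 minutes, and dry. Loose powder and retained water would otherwise count as coating.
8. Reweigh, and divide the gain by the final mass to obtain the coating fraction for the batch record.
9. Section one insert, because weight alone cannot show where the mineral lies.

Keep the press at 5 mm/min and release the batch against the existing requirements.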